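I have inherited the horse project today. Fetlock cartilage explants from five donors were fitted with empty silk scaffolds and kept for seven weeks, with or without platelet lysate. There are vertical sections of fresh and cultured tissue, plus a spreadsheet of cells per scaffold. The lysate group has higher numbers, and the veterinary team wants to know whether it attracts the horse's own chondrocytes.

I need to know how those cells got free. Weeks in culture can erode the articular surface and apparently release chondrocytes, so higher numbers might mean worse cartilage. I'll blindly grade each counted section against fresh tissue, from 0 (smooth) to 3 (surface gone), then compare explant counts both overall and within grades. Extra cells with extra erosion would suggest release. Extra cells with equal or less erosion would favor attraction, or possibly proliferation. Findings vary between labs and this comparison is unvalidated, so I'll plot counts against grade in our horses first.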